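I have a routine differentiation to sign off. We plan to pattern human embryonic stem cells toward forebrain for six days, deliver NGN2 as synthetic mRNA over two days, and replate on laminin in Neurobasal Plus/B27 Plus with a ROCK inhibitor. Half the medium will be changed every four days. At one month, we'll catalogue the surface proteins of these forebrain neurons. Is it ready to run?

The plan treats fate as fixed once the patterning drugs are gone, and moves the cells into a proprietary mixture just two days later. Commitment takes time, though. Until it is complete, any signal in a new medium can compete with the one we intended.

In doxycycline-induced neurons from iPSCs, Plus at this point raises HOXA1 and suppresses TBR1 despite earlier patterning. The retinoid explanation is plausible but unconfirmed. I don't know that embryonic cells given mRNA respond identically, but nothing in our plan obviously protects them. Our catalogue could include posterior proteins and miss forebrain ones.

I won't approve replating straight into Plus, given that risk of a posterior shift. Patterning stays ahead of NGN2, but the first seven days after replating will be in standard Neurobasal with B27 without vitamin A, and Plus will start after that. In the first run, I'll add sister wells that get Plus at once or never, and measure FOXG1, TBR1 and HOXA1 on day fourteen. If the delay works here, our cultures should match the unexposed wells, with high FOXG1 and TBR1 and low HOXA1.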